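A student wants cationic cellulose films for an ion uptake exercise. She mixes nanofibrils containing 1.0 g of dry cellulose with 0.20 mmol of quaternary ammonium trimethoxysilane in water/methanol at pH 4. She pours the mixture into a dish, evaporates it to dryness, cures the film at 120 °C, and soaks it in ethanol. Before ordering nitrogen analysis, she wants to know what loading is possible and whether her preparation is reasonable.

Measured loading reflects successive losses. Let D be the dose per gram of cellulose, f the fraction reaching the oven, and c the fraction of that surviving the final soak. The retained loading is then L = D × f × c.

When fibrils are washed before curing, f includes only silane already attached or insoluble. At pH 4 it can approach zero, probably because condensation is slow, and no cure can compensate. A day near pH 8 raises f in that case, while also creating aggregates.

Here the whole mixture evaporates in the dish. The silane is nonvolatile, so f is close to one, and she should keep her ordinary acidic preparation. Her loading becomes L ≈ D × c, with a ceiling of 0.20 mmol per gram of cellulose.

The value of c must be measured. Each silane carries one nitrogen, so she should subtract an untreated film's nitrogen percentage from hers and multiply by 10/14 to obtain mmol per gram of film. Multiplying by the whole film's dry mass and dividing by 0.20 mmol gives c.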